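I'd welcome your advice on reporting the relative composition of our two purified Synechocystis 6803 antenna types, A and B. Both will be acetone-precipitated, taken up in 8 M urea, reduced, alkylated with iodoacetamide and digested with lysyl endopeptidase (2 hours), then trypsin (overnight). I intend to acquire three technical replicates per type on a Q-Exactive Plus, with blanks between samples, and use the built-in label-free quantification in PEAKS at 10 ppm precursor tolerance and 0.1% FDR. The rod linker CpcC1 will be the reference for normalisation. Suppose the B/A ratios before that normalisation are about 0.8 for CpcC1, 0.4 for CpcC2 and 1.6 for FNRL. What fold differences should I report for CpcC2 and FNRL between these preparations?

Label-free quantification was developed largely for complex lysates, where most proteins are unchanged and provide a basis for scaling runs. Purified antennas lack that stable background because a few phycobiliproteins dominate. However, any global scaling error affects all proteins in a run equally and cancels on division by CpcC1. CpcC1 itself need not be equally abundant in both antennas, provided the results are expressed relative to it.

Automated matching and integration could also distort individual ratios. To erase these differences, though, the error would have to be about twofold and consistent across a protein's peptides. That is unlikely for sizeable proteins with several unique peptides, measured at 10 ppm in simple mixtures with intervening blanks. Each peptide is compared with itself across runs, so differences in ionisation efficiency largely cancel. A brief inspection of the extracted peaks is sufficient.

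The normalised B/A ratios are therefore 0.4/0.8 = 0.5 for CpcC2 and 1.6/0.8 = 2.0 for FNRL. Report that, relative to CpcC1, preparation B contains about half as much CpcC2 and twice as much FNRL as preparation A, with the spread labelled as technical variation.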